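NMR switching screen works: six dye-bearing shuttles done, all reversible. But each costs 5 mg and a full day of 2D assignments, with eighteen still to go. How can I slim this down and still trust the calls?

Use your six assigned shuttles as references and screen the rest by 1D proton NMR, assuming they share the same stations.

- Pick two or three diagnostic signals, including one from each station, and set acceptable shift changes from those six. For ammonium/triazolium shuttles, use the triazolium CH and ammonium CH2 signals. A porphyrin on the crown (possibly other large dyes too) can reverse the N-methyl's usual upfield move on deprotonation, probably through folding.
- Run 0.5 to 1 mg in one tube through the initial, switched and reset states, keeping solvent and concentration constant. Allow about an hour each.
- Call a pass only when all markers move as expected and return.

Reserve 2D for ambiguous results, new station types and a couple of random passes. If the dye reports ring position, UV-visible or fluorescence screening needs only micrograms, but validate it against your six and a ring-free axle, since the trigger alone may affect the dye.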